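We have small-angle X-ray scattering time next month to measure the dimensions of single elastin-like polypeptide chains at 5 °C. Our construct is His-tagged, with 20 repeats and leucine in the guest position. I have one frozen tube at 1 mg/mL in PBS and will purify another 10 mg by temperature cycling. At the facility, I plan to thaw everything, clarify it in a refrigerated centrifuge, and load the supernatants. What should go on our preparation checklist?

Bath sonicate on ice before each cold spin, both during purification and after thawing, and keep the protein's time above its transition as short as you can.

A chain like yours may assemble at 15–20 °C yet fail to come apart at 5 °C, even though much longer versions dissolve on cooling. Concentrated stocks can also hold micron-sized aggregates upon thawing. Clarifying them directly could strip out your protein while leaving smaller particles that distort the low-angle signal.

At home, do the following.

1. Use the tag for metal-affinity purification from an 8 M urea lysate. A single temperature cycle may then be enough.
2. Keep the 10 mg in over 25 mL during cycling, so it stays under 0.4 mg/mL. Precipitate that has already formed may survive dilution.
3. Spin as soon as warming has aggregated the protein, and ice the pellet immediately. Avoid pauses at room temperature.
4. Take it up in ice-cold PBS and give it half an hour in a sonic bath kept stocked with ice. The pellet may need more.
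5. Before spinning, measure dynamic light scattering at 5 °C using a prechilled cuvette. Single chains fall below about 10 nm, while aggregates reach hundreds of nanometers or beyond. If impurities confuse the reading, spin an aliquot and locate the product on a gel of both fractions.
6. Should insoluble product persist, add cold PBS and resonicate before clarifying the batch.

At the facility, thaw on ice, sonicate the same way, and recheck the size. Then spin cold, measure the concentration, and keep the loading path chilled.

Please try this on part of your frozen stock before traveling. Laboratories do not all get the same outcome, and the numbers are practical estimates from one set of related constructs. If you need over 1 mg/mL for adequate signal, test recovery at that concentration on a small scale.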